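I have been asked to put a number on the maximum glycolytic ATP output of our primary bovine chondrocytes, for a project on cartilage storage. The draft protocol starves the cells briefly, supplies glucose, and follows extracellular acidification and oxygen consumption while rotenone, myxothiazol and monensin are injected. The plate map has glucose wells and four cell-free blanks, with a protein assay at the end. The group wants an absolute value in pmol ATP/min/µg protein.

The natural first move is to subtract the blanks and call all the acid after the drugs glycolytic, since respiratory CO₂ has stopped. But cells given no sugar can still acidify the medium under this treatment. Blanks miss that because they contain no cells, and its source is unsettled. I should plan for a floor of roughly a sixth of the glucose value, although the evidence is narrow and chondrocytes may differ.

So the change that matters most is to the plate map.

1. I will add glutamine-only and pyruvate-only wells, with the same starvation, injections and timing as the glucose wells. Earlier readings cannot stand in for these, because glutamine wells can read zero until the drugs arrive.
2. I will subtract the blanks and divide acidification (mpH/min) by each medium's buffering power (mpH/pmol H⁺).
3. I will subtract respiratory acid, about 0.95 times mitochondrial oxygen consumption for glucose at pH 7.4. After full inhibition this is zero, so it leaves the floor untouched.
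4. I will convert at one ATP per proton and divide by protein, giving G for glucose and B for each sugar-free fuel. The conversion assumes negligible growth and is fully validated only for glucose.
5. I will report G, B and B/G, labeling B as apparent capacity. It does not show that either fuel supports glycolysis.
6. I will calculate G − B within each independent experiment. This is only a sensitivity estimate, because the background may differ when glucose is present.
7. I will work out any total capacity or flexibility index with and without B, and keep the conclusions that hold both ways.

Since the group wants an absolute value, I will also compare lactate release with proton production over the same interval in glucose and glutamine wells. Pyruvate is unsuitable because it can become lactate without net acidification. If acid exceeds lactate by about B in the glucose wells, subtraction is supported. If they agree, I will favor G.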